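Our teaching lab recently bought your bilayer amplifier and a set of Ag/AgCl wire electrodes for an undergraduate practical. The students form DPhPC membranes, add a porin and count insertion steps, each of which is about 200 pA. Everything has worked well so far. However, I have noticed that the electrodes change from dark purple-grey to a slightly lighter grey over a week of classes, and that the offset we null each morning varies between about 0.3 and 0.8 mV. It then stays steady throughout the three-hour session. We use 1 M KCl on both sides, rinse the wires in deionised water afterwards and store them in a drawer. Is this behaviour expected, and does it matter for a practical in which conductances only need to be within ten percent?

Yes, this is expected, and it won't affect your practical. The gradual lightening is most likely a little silver chloride being lost from the surface, as it dissolves slightly in 1 M KCl. Small differences between the two wires then give a slightly different offset each day.

A steady offset below 1 mV indicates healthy electrodes. Even without nulling, 0.8 mV would be under 1% error at 100 mV, or under 2% at 50 mV.

Rinsing and storing the wires in a dark drawer is fine, so carry on as you are. They only need rechloriding if:

- Bare, shiny silver shows on the immersed part.
- The offset reaches several millivolts or drifts noticeably during a session.

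When that happens, clean both wires with fine abrasive paper, stand the tips in household bleach for 15 to 30 minutes until evenly dark, and rinse thoroughly. Doing this before each term is an easy way to avoid interrupting a class.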